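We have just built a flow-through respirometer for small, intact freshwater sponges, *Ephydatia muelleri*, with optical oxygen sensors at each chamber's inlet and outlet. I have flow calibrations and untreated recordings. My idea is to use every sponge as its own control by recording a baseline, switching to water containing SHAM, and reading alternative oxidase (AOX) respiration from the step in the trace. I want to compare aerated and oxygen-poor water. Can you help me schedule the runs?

Build the schedule around adding SHAM to sponges already in cyanide (KCN). A personal baseline controls for differences among sponges, but it cannot separate AOX inhibition from SHAM's other effects. At high doses, either drug alone can push an unstressed animal's oxygen use up by a factor of about two or three. Under stress, the step may disappear or point downward. The evidence is narrow and labs' findings conflict, so check for this in your sponges.

1. Begin with a dose series of the drugs alone and combined. Keep the lowest SHAM concentration that removes as much cyanide-resistant uptake as possible, even if some stimulation proves unavoidable.
2. At each oxygen level, follow the baseline with one of four sequences: vehicle then vehicle, vehicle then SHAM, KCN then KCN, or KCN then KCN + SHAM. Allow about ten sponges per sequence.
3. Keep switching times, solvent and pH the same throughout, and run every sequence through empty chambers. Set oxygen levels before adding cyanide, work in a fume hood, and collect the outflow as cyanide waste.
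4. Once the final reading settles, calculate uptake as flow × (inlet − outlet oxygen concentration), and subtract the matching blank.
5. From these final readings, take **rate(KCN) − rate(KCN + SHAM)** as apparent AOX capacity. Give the uptake remaining under both drugs as the residual.
6. Fit a drug-by-oxygen interaction with sponge mass and date included. Show single-drug effects as increases or decreases from the matching vehicle. Assign no shares if either drug stimulates or the two decreases sum far beyond 100%.
7. Follow any SHAM-induced rise with a catalase test, in which suppression points to peroxide. Also assess contraction responses and oxidative damage, because a flat trace can conceal opposing effects.

Confirm the attribution with a second AOX inhibitor. Flux through AOX in undrugged sponges would still require oxygen isotope discrimination.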